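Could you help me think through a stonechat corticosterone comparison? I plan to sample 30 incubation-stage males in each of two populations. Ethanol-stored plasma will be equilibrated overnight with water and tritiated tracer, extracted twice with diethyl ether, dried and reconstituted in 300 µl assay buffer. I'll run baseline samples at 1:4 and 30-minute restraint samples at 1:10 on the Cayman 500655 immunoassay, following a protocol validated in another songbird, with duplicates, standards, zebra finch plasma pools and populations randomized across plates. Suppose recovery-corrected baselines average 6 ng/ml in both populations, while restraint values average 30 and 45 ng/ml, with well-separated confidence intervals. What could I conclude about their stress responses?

Let's put the two rises side by side. One population goes from 6 to 30 ng/ml, a gain of 24, and the other goes from 6 to 45, a gain of 39.

Since the protocol was validated in another species, we should ask whether something in stonechat extract distorts the assay. The tracer corrects extraction losses, and the zebra finch pools track plate variation, but neither tests that. Interference could differ between 1:4 and 1:10, shifting our estimate of the fold rise.

Now we look at which comparison carries the conclusion. It is 30 against 45, measured at the same dilution, with the same extraction, on randomized plates. To create that gap, interference would have to inflate one population by 50% relative to the other, after proteins have been removed and in the more dilute samples. It would also have to leave no difference in the more concentrated baselines, where it should be strongest. That is unlikely. A serial dilution of pooled stonechat extract would help support the absolute values, but we have little reason to expect it to change the ranking.

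So we can conclude that incubation-stage males have similar baselines, and that the second population mounts a larger corticosterone response to restraint: 15 ng/ml, or 50%, higher at 30 minutes, with a rise about 60% greater. That describes total hormone at one time point, and leaves open the peak, the recovery and why the populations differ.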